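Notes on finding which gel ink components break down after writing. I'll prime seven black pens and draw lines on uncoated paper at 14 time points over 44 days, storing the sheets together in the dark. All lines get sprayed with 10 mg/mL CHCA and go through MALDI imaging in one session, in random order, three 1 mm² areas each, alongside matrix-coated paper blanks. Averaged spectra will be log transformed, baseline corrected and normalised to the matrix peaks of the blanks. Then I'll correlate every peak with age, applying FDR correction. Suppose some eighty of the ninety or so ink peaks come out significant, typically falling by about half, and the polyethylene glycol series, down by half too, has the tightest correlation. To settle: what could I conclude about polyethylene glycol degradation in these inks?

What bothers me is that nearly everything falls by about the same amount. Would dyes, surfactants and polyethylene glycol all decompose at one rate in the dark? That seems unlikely, so I should ask what else separates old lines from fresh ones.

Older ink has dried, its binder has set, and its soluble components may have sunk into the paper. The spray could then extract less into the CHCA crystals, lowering all the ink signals together. That would only need to halve recovery, which is quite plausible. Would my normalisation cancel it? No, because the blanks contain no ageing ink. One randomised session handles instrument drift, but this effect follows age itself.

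Does the tightest correlation single out polyethylene glycol? It only shows little scatter, as I'd expect from strong peaks. Its decline matches the rest, and FDR correction can't remove a shared bias.

So I couldn't conclude that polyethylene glycol degrades. The likeliest reading is a general loss of ion yield as the ink ages. I'd re-express its peaks relative to the median ink peak or a stable dye in the same spectrum, and look for shorter chains or growing oxidation products. To establish actual loss, I'd exhaustively extract equal line lengths and run LC-MS with an internal standard.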